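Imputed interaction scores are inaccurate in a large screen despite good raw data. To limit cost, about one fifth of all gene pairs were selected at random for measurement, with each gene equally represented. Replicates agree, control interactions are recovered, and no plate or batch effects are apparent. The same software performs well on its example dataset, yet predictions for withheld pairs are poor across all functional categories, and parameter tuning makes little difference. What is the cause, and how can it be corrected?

The likeliest cause is that random sampling left too little informative overlap between genes. Imputation generally relies on recognizing similar profiles, but overlap falls with the square of coverage, even with genes equally represented. At 20% coverage, two genes share measurements for only 4% of possible partners. With 1,000 genes, that is 40 partners, and because strong interactions are rare, perhaps only one or two are informative. The same budget would cross every gene against about 105 shared anchors. Tuning cannot supply the missing information.

Three checks, none needing new experiments, separate this from the alternatives:

1. Test the sampling by thinning the example dataset, or preferably a comparable finished map, to the same number of shared partners. A similar collapse implicates the design.
2. Test the input by passing the example through your own preprocessing. If it fails, look for unmeasured pairs encoded as zeros, misordered identifiers, or fitness values supplied in place of interaction scores, and correct these.
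3. Test the signal by correlating replicate interaction scores after removing single-mutant effects. Raw fitness can agree well while the scores are mostly noise. In that case, restrict modeling to genes with reproducible interactions.

Anchors can beat scattered pairs when half or more of a map is unmeasured, but this may not hold for every screen or method, so mask the finished map repeatedly under both designs at equal cost. If sampling is responsible and anchors do better, keep the existing data and add a structured second round:

1. Start with about 30 to 50 anchor genes, drawn at random or chosen for many strong interactions, spread across processes and with little redundancy.
2. Measure every gene against them, ten anchors at a time, until accuracy levels off. A fifth of those pairs are already done, and repeating some will align the batches.
3. Rerun your software and compare it with a regularized low-rank model, adding complex membership, coexpression or published profiles as features.
4. Evaluate on withheld non-anchor pairs using precision and recall for strong interactions, with gene averages as the baseline. Overall error is misleading because predicting zero scores well.

If further measurement is unaffordable, pool genes by known complex or pathway and estimate interactions between those groups. If even anchors fail to help, the genes may share too little structure for imputation, and priority pairs will need measuring directly.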